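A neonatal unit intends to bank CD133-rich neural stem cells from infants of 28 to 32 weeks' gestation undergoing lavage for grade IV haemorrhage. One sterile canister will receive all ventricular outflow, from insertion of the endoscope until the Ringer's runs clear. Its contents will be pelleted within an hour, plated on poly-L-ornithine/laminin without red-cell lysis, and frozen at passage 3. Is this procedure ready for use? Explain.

Model answer: A single container merges what comes out before washing with what comes out during it. Those portions need not hold the same kinds of cell. Anything that has accumulated in still fluid tends to leave early, so a longer collection can add volume while lowering the proportion of interest. Centrifugation removes the extra liquid but keeps the extra cells.

In these infants, stem cells released by the bleed may accumulate in just that way. The mechanism is unproven and the evidence is thin, but lavage yields cultures only about a quarter CD133-positive at passage 3, compared with roughly 60% for the initial cerebrospinal fluid. The canister would probably give a less pure bank, and the richer fraction could never be retrieved on its own.

The collection step must therefore change, so that the bank is grown solely from undiluted fluid taken before irrigation. Fit a 50 mL syringe to the outflow channel and collect with minimal suction before the Ringer's is opened. Cap it, label it as the first draw, and only then connect the canister. Pellet the syringe's contents alone at 370 × g for 10 minutes and plate as planned. Any lavage retained as a backup needs its own flasks and its own vials.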